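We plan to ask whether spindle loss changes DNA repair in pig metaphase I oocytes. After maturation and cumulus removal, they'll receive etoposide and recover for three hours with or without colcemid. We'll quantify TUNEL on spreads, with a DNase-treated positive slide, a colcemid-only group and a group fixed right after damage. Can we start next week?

One thing first: your treatment could change how reachable the target is, and your readout would record that as a change in amount. Probes miss whatever is screened from them. In lipid-binding assays, blocking protein applied beforehand can wipe out a real interaction, possibly by lying over the lipids.

Your probe is an enzyme seeking DNA ends, and the screen could be rearranged chromatin. If so, the colcemid group would look better repaired than it is. In mouse oocytes recovering from damage in nocodazole, bivalents become disorganised and TUNEL can fall below that of repairing controls despite remaining damage, probably through poor access. For pigs and colcemid this is a suspicion to test.

In mice the disorganisation requires both damage and spindle loss, so your drug-only and immediate controls could pass regardless, and the DNase slide shows only that the reagents work. Reserve undamaged, freshly damaged and recovered oocytes, with and without colcemid, for comet assays. Score bivalent structure before looking at intensity. For each assay, calculate (recovered − undamaged)/(freshly damaged − undamaged). If structure is preserved and the assays agree, keep TUNEL. If it falls while tails persist, report probable under-detection and rely on the comets.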